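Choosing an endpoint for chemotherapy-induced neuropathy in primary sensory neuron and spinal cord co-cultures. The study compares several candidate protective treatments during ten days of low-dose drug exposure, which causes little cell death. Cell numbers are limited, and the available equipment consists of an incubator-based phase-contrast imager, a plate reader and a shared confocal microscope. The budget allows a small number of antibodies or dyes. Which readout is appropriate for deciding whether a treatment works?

Use preservation of intact sensory neurites as your primary readout. Low-dose chemotherapy damages axons well before it kills neurons, so plate reader viability assays will miss most of the effect, especially with glia contributing signal.

Image the same fields by phase contrast before dosing and every 12 to 24 hours, which costs no extra cells. Measure continuous, unfragmented neurite length relative to each well's baseline, and compare the area under the ten-day curve. Let the network establish first, so that faster growth isn't mistaken for protection, and check the masks by eye because software often counts beaded debris.

Phase contrast cannot distinguish sensory from spinal neurites, so seed the populations apart if possible. At day ten, fix the same wells and stain for peripherin and βIII-tubulin, with DAPI. Peripherin also labels motor neurons, so sample near the sensory cell bodies. If the cultures are too mixed or dense for phase analysis, make blinded confocal scoring of intact length per sensory neuron primary instead.

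Pilot a dose giving roughly 40 to 50% neurite loss. Include vehicle, chemotherapy alone and treatment alone, with about three wells per condition in at least three independent preparations. Call a treatment protective if it consistently preserves both length and continuity, then test the best with a calcium dye and capsaicin or KCl to confirm that the neurons still respond.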